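To measure a hormone's action on fat, physiologists culture pieces of rat tissue with it. Angiotensin II lowers a fat-handling enzyme's mRNA in visceral fat collected at midday from fed rats, but apparently not after fasting, probably because a relay protein is scarce.

To obtain nerve outgrowth, cell biologists plate slices of brain organoids on coated glass. Fresh slices stick, while those floated for days can fail, possibly because the cut face heals. In both methods, the outcome depends on how the material was kept beforehand.

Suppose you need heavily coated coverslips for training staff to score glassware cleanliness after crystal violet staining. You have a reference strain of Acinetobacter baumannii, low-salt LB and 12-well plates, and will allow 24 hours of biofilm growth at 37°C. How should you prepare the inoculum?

Here too, something alive passes from an unspecified stage into a fixed one, and its condition will travel with it. The starter is your donor rat or waiting slice. A poor choice gives faint coverslips, for which you might blame the strain.

Unlike the slices, these cells benefit from being left alone. Static starters yield much more biofilm than shaken ones diluted to the same OD, probably through quorum sensing.

1. Grow a fresh colony in low-salt LB for about 24 hours at 37°C, without shaking.
2. Mix at harvest and promptly dilute to OD600 0.05, with no shaken subculture.
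3. Stand each coverslip upright in 3 mL and incubate for 24 hours.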